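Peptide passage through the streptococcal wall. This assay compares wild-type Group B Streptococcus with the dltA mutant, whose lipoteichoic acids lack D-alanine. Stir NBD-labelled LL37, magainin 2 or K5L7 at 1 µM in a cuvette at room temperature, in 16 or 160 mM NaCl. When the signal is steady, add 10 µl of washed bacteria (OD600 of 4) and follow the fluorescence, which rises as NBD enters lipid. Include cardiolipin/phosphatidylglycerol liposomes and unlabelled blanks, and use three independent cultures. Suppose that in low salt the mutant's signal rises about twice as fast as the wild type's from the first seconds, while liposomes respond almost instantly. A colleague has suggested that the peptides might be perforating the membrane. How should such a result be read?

Let's start with what NBD senses: it brightens in nonpolar surroundings, so we are watching peptide enter lipid. The liposomes show that insertion is almost instant when nothing is in the way, which points to access through the wall as the slow step in bacteria.

Could perforation give the same signal? At 1 µM in low salt, some damage is plausible, and it could expose more lipid. But a peptide must cross the wall before it can perforate anything, and a pore does not itself brighten NBD. If both walls admitted peptide equally and the mutant were simply more fragile, we would expect similar initial slopes that diverge as damage develops. To explain our result, damage would have to double the signal's rate almost immediately, while so little peptide had yet arrived. That is much less likely than faster arrival.

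What about peptide sticking to the wall? Without D-alanine, the teichoic acids are more negative and could attract more of it. However, the wall is highly hydrated, so NBD held there should brighten much less than in lipid, and crowding could even quench it. Added scattering is covered by our unlabelled blanks.

We should therefore read the result as peptide reaching the mutant's membrane roughly twice as fast in low salt, meaning that D-alanylation hinders passage through the wall. Any perforation is most likely a consequence of that arrival. The rate alone doesn't separate charge from wall packing, though a smaller strain difference at 160 mM NaCl would support an electrostatic contribution.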